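A receptor biochemist might reasonably assume that a long tail has room for a tag. Yet a bulky one on the A2A adenosine receptor's inner tail makes agonists much less potent, probably by impeding G protein coupling, while antagonist binding looks normal.

Likewise, brain slices with luciferase joined to the clock protein PER2 have ordinary baseline rhythms but respond less to added CRY1, possibly because the fusion affects that partnership. A tagged molecule can pass routine checks and still interact differently.

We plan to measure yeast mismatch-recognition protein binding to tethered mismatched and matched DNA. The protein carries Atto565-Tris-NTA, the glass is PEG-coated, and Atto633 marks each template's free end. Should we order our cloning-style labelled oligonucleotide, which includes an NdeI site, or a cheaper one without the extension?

Our tag is Atto633, and clean spots say nothing about its contacts. It reportedly attracts Atto565-Tris-NTA, which would add false binding to both templates and understate mismatch preference. This remains a suspicion on PEG. Moving the tag may rescue the receptor, but a moved dye stays reachable, and a bleached one stays attached. Choose the first oligonucleotide so that the dye can be removed.

1. Position the site about six bases from the labelled 5′ end, and verify that each template cuts once.
2. Map with minimal illumination, then digest until spot loss plateaus.
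3. Wash, correct drift and exclude fluorescent survivors before adding protein.
4. Test cut and uncut matched DNA with labelled protein and free label. Retain digestion unless they behave alike.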